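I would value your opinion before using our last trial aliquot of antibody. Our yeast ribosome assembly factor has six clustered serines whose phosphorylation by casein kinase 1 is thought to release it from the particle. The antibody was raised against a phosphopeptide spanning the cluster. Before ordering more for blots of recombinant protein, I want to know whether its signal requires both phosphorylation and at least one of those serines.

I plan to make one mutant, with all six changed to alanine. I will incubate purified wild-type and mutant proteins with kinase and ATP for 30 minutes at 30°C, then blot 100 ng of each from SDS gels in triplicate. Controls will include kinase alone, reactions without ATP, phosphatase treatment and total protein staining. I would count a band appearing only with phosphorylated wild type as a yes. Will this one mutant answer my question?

Your question has two parts, and each needs its own comparison. Wild type with and without ATP, backed by phosphatase treatment, tests whether the signal needs phosphorylation. Wild type against the mutant, both treated with kinase, tests whether it needs at least one of the six serines. Removing them together suits that wording, since single substitutions could each leave the band intact if the antibody accepts several neighbouring phosphoserines.

Casein kinase 1 can phosphorylate itself and might supply a misleading band, but that would also appear with kinase alone. A blank mutant lane could mean that the protein degraded, stuck to the tube or transferred poorly. Your total protein stain covers those possibilities, provided you use it on the membrane and it can detect 100 ng. Incomplete phosphorylation after 30 minutes would weaken the wild-type band, but it could not create the pattern you are counting as a yes. If every lane were blank, you would have an inconclusive test, since either the kinase or the antibody might have failed.

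The subtler issue is that six alanines could alter phosphorylation elsewhere, particularly as this kinase often uses one phosphate to prime the next. In principle, the antibody could recognize an outside site that depends on the cluster. That seems unlikely for an antibody raised against a phosphopeptide spanning these very residues, and even then the signal would require the serines, which is all you are claiming. Likewise, misfolding is unlikely to hide an epitope once the protein has been denatured in SDS.

You won't learn which serines matter, how many must carry phosphate, or whether the antibody is clean in yeast extract. None of those is needed to decide on a purchase for recombinant protein blots, and more mutants would only stretch your last aliquot further.

So yes, I am confident this one mutant is enough for the question you have asked. Run the blots as designed, and order more if the band appears only with phosphorylated wild type.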